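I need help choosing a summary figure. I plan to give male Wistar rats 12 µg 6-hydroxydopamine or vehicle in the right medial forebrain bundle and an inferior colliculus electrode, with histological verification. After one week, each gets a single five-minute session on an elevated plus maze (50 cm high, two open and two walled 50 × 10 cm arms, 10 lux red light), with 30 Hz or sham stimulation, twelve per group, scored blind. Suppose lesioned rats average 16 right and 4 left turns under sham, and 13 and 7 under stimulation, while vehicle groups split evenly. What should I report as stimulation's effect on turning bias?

I start with what the maze was built for, which is measuring anxiety in intact rats that explore willingly. Using it for turning requires enough movement and equal opportunities to go left and right. Lesioned rats can be sluggish, and avoidance of the open arms might leave too few turns to score. That would matter if they made only a handful, but both lesioned groups average 20. Dim red light and a first exposure also favour exploration. The maze is mirror-symmetric, so preferring the walled arms doesn't itself favour a direction, and the even split in vehicle rats argues against a room or apparatus bias.

I also wonder about stimulating the inferior colliculus, which can provoke arousal or escape and, on one side, could drive turning directly. Simply adding random turns would dilute the bias, but the total would then rise, and here it stays at 20. A general push to the left should show up in stimulated vehicle rats, and they remain balanced. Neither looks large enough to explain the shift. The rightward preference under sham is also what I expect, since rats spontaneously turn toward the dopamine-depleted side.

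I would report that stimulation reduced ipsilateral turning from 80% to 65% of turns, a drop of 15 percentage points, with total turns unchanged. Equivalently, the bias index, right minus left divided by the total, fell from 0.60 to 0.30, so the excess over chance was halved and some bias remained. For the figure, I would plot each rat's percentage of right turns in all four groups, with a reference line at 50% and a confidence interval for the stimulation difference. The mean of individual percentages may differ slightly from these figures, and the lesion-by-stimulation interaction is the appropriate test. I would describe the result as a partial reduction in spontaneous turning bias during stimulation.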